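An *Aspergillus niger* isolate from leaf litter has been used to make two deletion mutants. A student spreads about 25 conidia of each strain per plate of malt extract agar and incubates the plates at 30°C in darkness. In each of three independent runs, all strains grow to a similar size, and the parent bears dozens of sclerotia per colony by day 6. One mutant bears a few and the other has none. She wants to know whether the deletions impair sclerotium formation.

A comparison can reveal a loss only if the parent displays the trait. The common laboratory strain of *A. niger* makes essentially no sclerotia on ordinary media, so its defective mutants look just like it. That strain needs separate induction plates, with about 25–100 conidia spread on malt extract agar containing 1% (v/v) Triton X-100 and grown for six days at 30°C.

Here the parent already bears dozens of sclerotia per colony. A defect has room to show, and the student should score the plates she has.

Under a stereomicroscope, she counts the sclerotia on well-separated colonies and divides by the number of those colonies on each plate. She also records colony density and the fraction of colonies bearing sclerotia, then compares each mutant with the parent from the same run. Because the mutants grew normally, poor growth is an unlikely explanation for their low counts. A second inspection on day 14 will distinguish delay from absence. She can then report that both deletions impair sclerotium formation on malt extract agar.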